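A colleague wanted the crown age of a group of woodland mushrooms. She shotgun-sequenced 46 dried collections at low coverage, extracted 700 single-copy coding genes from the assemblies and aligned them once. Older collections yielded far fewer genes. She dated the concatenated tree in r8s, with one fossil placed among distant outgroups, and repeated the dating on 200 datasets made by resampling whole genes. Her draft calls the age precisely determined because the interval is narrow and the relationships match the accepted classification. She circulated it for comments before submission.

Re-date the group under alternative alignments and completeness filters, and replace the claim of precision with the spread you find. Resampling whole genes only reshuffles sequences that were already assembled, aligned and filtered in one way. Matching the classification does not help either, because penalized likelihood, in r8s as in treePL, gets its dates from relative branch lengths:

crown age ≈ fossil age × crown depth / depth of the fossil's node.

Depths here are in substitutions per site. If misaligned outgroups inflate the denominator, the mushrooms look younger while every relationship holds. Such effects can be many times wider than a bootstrap interval.

I suggest this revision.

1. Keep the present alignment as a baseline, and add a codon-aware alignment of exactly the same genes and collections.
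2. Apply three minimum gene counts per collection to each. About 105, 350 and 560 correspond to 15%, 50% and 80%. Adapt them to recovery, and keep the collections that define the crown and the calibrated split.
3. Leave the fossil unchanged, and redo branch lengths, smoothing cross-validation and replicate dating for each version.
4. Give any mitochondrial data a separate analysis, and be wary of slow genes recovered from few collections.
5. If intervals are disjoint, calculate the depth ratios and look over the outgroup alignments and unusually long tips. Trace the cause by switching one step at a time. Repeat with a common set of collections, since stricter filters also remove taxa.
6. Try other fossil ages and clock models on the soundest version and on both extremes.
7. List every age with its interval, justify your preference by data quality, and put the range of defensible results in the abstract. Describe it as a sensitivity range, with no 95% label.

These effects have not been widely measured, and your age may hold up. Until the reruns are finished, the draft should say that it could change substantially.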